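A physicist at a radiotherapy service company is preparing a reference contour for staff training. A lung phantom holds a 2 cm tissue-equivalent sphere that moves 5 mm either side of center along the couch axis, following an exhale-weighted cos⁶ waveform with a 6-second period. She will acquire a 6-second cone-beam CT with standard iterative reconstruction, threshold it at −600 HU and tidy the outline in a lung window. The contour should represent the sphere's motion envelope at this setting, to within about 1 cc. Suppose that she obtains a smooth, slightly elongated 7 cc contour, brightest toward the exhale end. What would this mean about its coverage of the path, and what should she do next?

Start with the volume that the sphere really sweeps. A sphere of radius 1 cm occupies 4.19 cc. Moving it through a total of 1 cm adds a cylinder of 3.14 cc, making a capsule 30 mm long, 20 mm wide and 7.33 cc in volume. Her 7 cc is about 0.3 cc short of that, but we should ask whether an incomplete picture could give the same number.

A fast scan can catch only part of a breath. Here, though, the scan and the period both last six seconds, so the whole path is sampled whatever the starting phase. A sphere frozen near exhale would also give something nearer 4 to 5 cc. Different phases are seen from different angles, which can distort the outline, but a smooth, elongated shape gives no sign of serious distortion.

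The uneven brightness might suggest that something has been missed. In fact, each voxel roughly reflects how long the sphere spends there, and a cos⁶ waveform lingers at exhale, so that end should be brighter. The briefly visited inhale tip is faint. Against lung near −800 HU, a threshold of −600 HU keeps places occupied for about a quarter of the time, so it can trim a few millimeters from that tip. Tidying in a lung window helps recover this faint edge.

Could blur elsewhere be hiding such a loss? To some extent it could, since matching volumes do not prove matching edges. However, each missing millimeter of travel costs about 0.3 cc, so even 3 mm is comparable to her tolerance. Hiding half the path would require noticeable swelling elsewhere, and she is not asking for millimeter accuracy.

The contour most likely covers nearly the whole path, and its volume agrees with the true 7.3 cc envelope within her tolerance. The brighter exhale end is expected. I am reasonably confident that it is adequate for this purpose, so she should save it as the training reference for this setting, without rescanning.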